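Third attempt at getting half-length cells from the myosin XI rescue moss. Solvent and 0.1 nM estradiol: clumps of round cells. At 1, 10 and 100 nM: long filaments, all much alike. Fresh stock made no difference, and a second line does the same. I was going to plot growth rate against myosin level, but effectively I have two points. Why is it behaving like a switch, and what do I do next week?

Most likely the whole graded range lies between 0.1 and 1 nM, and your tenfold steps jump over it. In moss, rescue can play out entirely below 1 nM, with a twofold change in dose giving quite different plants. Once cells have enough myosin XI for tip growth, extra makes little difference.

Next week, try solvent, 0.1, 0.15, 0.22, 0.33, 0.5, 0.7, 1 and 10 nM. Add 1 µM to check the top of your curve, since some lines need that much for full induction. Make a 1000-fold stock for each so the solvent stays constant, and add it to agar cooled to about 50 °C. Start duplicate plates from uninduced tissue if you can, or give it several days without estradiol first, since carryover matters at these doses. Measure area and circularity on 30 or so plants per dose, take tip growth rates from time-lapse, and collect matching tissue for a blot. Find the window by phenotype, as RT-qPCR may not separate the lowest doses. Cells can grow slowly yet divide at nearly normal length, so don't rely on finding half-length ones.

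The results should separate three explanations:

- If individual plants grow at intermediate rates, you had simply missed the window, and you have your curve.
- If round and filamentous plants coexist in changing proportions, cells may be inducing unevenly. A blot would average this into a false intermediate, so if the myosin is fluorescently tagged, check for separate bright and dark populations.
- If myosin per cell rises smoothly but growth jumps, polarisation itself probably has a threshold, which is a result worth having.

If the window is too narrow to hit reproducibly, grow plants at 1 nM, wash them and move them to estradiol-free medium. Follow growth and protein over the next several days as the myosin runs down through the intermediate levels. With a tag, plot each tip's growth rate against its own fluorescence, which turns uneven expression into useful data points.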